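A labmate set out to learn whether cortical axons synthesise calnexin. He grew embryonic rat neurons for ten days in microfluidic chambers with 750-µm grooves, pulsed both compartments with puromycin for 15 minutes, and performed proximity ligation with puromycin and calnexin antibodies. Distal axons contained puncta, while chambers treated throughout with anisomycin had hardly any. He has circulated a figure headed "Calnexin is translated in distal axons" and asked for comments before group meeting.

The heading should currently read "Newly synthesised calnexin is detected in axons", with the origin stated as unresolved. Puromycin applied to cell bodies alone can generate axonal signal across grooves this long within this pulse. The journey requires only 0.83 µm/s, which fast transport can achieve, and somata make enough protein for a little export to matter. Spread of puromycin itself is also possible. His anisomycin control shows that translation was needed somewhere in the neuron.

The essential change is to put the label on one side at a time. He should keep that side at a lower volume so that flow opposes leakage, use identical pulses and fix at once.

1. Label only the axonal compartment, and call the resulting axonal density A.
2. Examine the cell bodies in those same chambers. Anything more than a trace of signal means that isolation has failed.
3. Label only the somatic compartment of sister chambers and image both sides. Somatic puncta show that the pulse worked, while the axonal density, S, measures crossover.
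4. Treat axons with anisomycin before axonal puromycin to obtain the background, B.
5. Apply calnexin siRNA to axons alone for about 24 hours before labelling. A drop in puncta supports specificity.

All densities should be puncta per tubulin-positive axonal area, taken at matched distances from the grooves across independent cultures. His claim is supported if A exceeds B while the somata stay unlabelled, and more convincingly if A also exceeds S.

The ratio (S − B)/(A − B) gives a rough sense of how much crossover matters. If it is large, he should shorten the pulse and measure again. He should not subtract S from A, since A contains no labelled cell bodies. Nor can he borrow a correction factor: the evidence for crossover is thin, its route is unknown, and soluble proteins may show less than membrane proteins.

Even then, the legend should not equate puncta with exact translation sites, because labelled chains are released from ribosomes.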